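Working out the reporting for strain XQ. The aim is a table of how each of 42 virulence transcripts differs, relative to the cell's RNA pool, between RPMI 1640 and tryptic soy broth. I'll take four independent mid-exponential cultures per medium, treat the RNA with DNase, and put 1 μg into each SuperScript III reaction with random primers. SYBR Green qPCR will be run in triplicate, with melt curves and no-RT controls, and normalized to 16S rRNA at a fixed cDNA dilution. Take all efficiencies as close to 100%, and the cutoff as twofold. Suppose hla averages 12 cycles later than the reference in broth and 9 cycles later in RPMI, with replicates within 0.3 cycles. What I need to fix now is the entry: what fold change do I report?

The hla signal lies 12 cycles behind 16S in broth and 9 cycles behind in RPMI, giving a ΔΔCt of −3. At efficiencies near 100%, that corresponds to a factor of 2³.

The main concern is whether 16S itself changes between media. Ribosome content per cell does vary with growth rate, which would matter for a claim about transcripts per cell. Here, however, the stated denominator is the RNA pool. Ribosomal RNA makes up roughly 80 to 90% of that pool in growing bacteria, so the 16S share should change only slightly. It would have to fall fourfold in RPMI to bring the result down to the twofold cutoff, which is implausible for mid-exponential cultures. With 1 μg in every reaction, the raw 16S Ct values will also show directly whether it is stable. The replicate spread of 0.3 cycles corresponds to only about 1.2-fold.

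The entry should read that hla is 8-fold higher in RPMI 1640 than in tryptic soy broth, normalized to 16S rRNA (log₂ fold change +3, four cultures per medium), which comfortably exceeds the cutoff.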